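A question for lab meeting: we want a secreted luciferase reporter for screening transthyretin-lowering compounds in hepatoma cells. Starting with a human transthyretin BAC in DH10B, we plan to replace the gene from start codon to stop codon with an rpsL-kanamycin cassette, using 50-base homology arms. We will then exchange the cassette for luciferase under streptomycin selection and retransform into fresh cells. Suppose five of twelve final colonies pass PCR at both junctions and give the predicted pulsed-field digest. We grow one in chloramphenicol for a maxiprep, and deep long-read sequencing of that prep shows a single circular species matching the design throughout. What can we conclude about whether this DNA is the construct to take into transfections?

The construct went through two recombination steps, and the second relied on streptomycin. Survival on that drug only reports loss of working rpsL, so a point mutation or a deletion spanning the cassette looks just like the intended exchange. That could explain some of the seven failures, but it says little against a colony that passed the later tests.

Junction PCR responds to any template carrying the two primer sites, even a minority one, so a correct BAC could be sharing cells with an unmodified or deleted copy. Retransformation should have separated these, and the sequencing found only one species. The pulsed-field digest reports fragment sizes and would miss a small error in a homology arm or a luciferase frameshift. Deep sequencing covers both.

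Rearrangement during the large culture is also conceivable, since human DNA is rich in repeats and chloramphenicol selects only for the backbone. However, the reads came from the maxiprep itself, after that growth, and long reads should span the repeats that would conceal a deletion. A very rare variant could escape detection, but it is unlikely to matter in a pooled transfection. Random read errors would not plausibly turn a wrong molecule into a perfect match.

Sequence says nothing about endotoxin, and a circular assembly does not mean every molecule is unbroken. These are ordinary handling matters, and nothing here suggests a problem with either.

The design itself removes the transthyretin coding sequence and introns while retaining the flanking regulatory DNA. I therefore expect it to report regulation through those flanks, and to miss compounds acting on the removed sequences or specifically on the protein. That limits what the screen can find without casting doubt on the cloning.

I conclude with high confidence that this DNA is the intended construct, and I would take this prep into transfections without further structural checks. Expression is still untested, so the first transfection should compare luciferase activity in the medium with that from mock-transfected hepatoma cells.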